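Does the mouse that walks worst have the weakest legs? After spinal compression, it may not. Heightened pain probably makes animals step cautiously, so a more capable group can receive poorer gait scores. Researchers therefore measure pain too, because any score with a second contributor can misrank groups that differ in it.

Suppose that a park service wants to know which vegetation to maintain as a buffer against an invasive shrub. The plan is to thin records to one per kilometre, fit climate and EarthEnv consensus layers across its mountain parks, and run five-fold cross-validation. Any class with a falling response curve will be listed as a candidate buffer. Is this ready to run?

The last step assigns a single meaning to a score with two contributors, so a change in either will be read the same way. Cover is the counterpart of strength, and disagreement among the merged maps, like pain, can lower the reading by itself. If the shrub grows in poorly classified places, forest, grassland and cropland may all show falling curves. Managers could then maintain buffers that it invades readily, and cross-validation would give no warning.

The plan needs another stage, because suitability that falls with nearly every class may reflect classification uncertainty. Compute each pixel's certainty as its greatest class score, excluding open water but retaining land classes dropped during fitting. Map this alongside suitability, and judge presences against background values. If suitable sites are unusually uncertain, list no class as avoided until field plots show which vegetation the shrub occupies.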